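# Detecting BK channel inhibition by an agonist that raises calcium

## Inhibition appears when calcium is held high

An agonist that raises calcium can leave a calcium-activated channel's activity unchanged, yet strongly inhibit it when calcium is already high. In cell-attached patches on freshly isolated rat renal arteriolar smooth muscle cells, angiotensin II causes no detectable change in large-conductance calcium-activated potassium (BK) channel activity, although it raises cytosolic calcium. Activity stays flat both at rest and in patches depolarized in high potassium. Yet when the calcium ionophore ionomycin holds calcium high, the same dose cuts activity by about 90%.

So in this situation, a flat before-and-after recording does not show that the agonist is unable to inhibit the channel.

## What ionomycin changes

Resting BK channels in these cells barely open. Ionomycin raises their activity about tenfold, and angiotensin II then causes no further calcium rise. The likely reason this helps is that inhibition is otherwise hidden, with few openings to lose and the agonist's own calcium signal pushing the other way.

However, ionomycin holds calcium above the agonist's own peak, which might instead create or amplify the inhibition. Report the result as inhibition at high calcium, since inhibition at physiological calcium isn't established.

## Add the agonist on a high-calcium plateau

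These conditions work at room temperature, in physiological saline with 1.8 mM calcium, using about 145 mM KCl in the pipette and a pipette potential of 0 mV.

1. Record baseline activity as NPo, the number of channels times their open probability.
2. Add 1 µM ionomycin to the bath and record the raised activity.
3. Add 100 nM angiotensin II to the bath with ionomycin still present.
4. Express inhibition relative to the ionomycin period: 1 − NPo(agonist plus ionomycin)/NPo(ionomycin).

Give some cells vehicle instead of agonist at the same point on the plateau. Comparing the two groups separates inhibition from any fading of activity with time.

## When to use the plateau

Whether this extends to other agonists or cell types isn't established, so use calcium imaging in a new system to check whether the agonist adds a further rise in ionomycin. Adding agonist alone is fine when you want the net response of a resting cell, or when it already gives clear inhibition.

To detect BK inhibition by angiotensin II in rat renal arteriolar smooth muscle cells, use the ionomycin plateau by default. With other calcium-raising agonists that leave BK activity flat, try the plateau before concluding that they cannot inhibit the channel.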